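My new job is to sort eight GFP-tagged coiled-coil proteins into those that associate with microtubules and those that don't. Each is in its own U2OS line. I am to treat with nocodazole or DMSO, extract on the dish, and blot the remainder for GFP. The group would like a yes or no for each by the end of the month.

A weaker band can support a yes, but a steady or stronger band can't justify a no. Dynein itself would fail that test. Together with dynactin, BICD2 and LIS1, it becomes more abundant in U2OS residues as nocodazole removes tubulin. Its DYNC1LI1 subunit shifts to the nuclear envelope and withstands detergent there. That is probably why the group gains, though I can't assume that all the extra protein is at the envelope.

Any of my eight might move too, so I need coverslips from the outset. Each line gets four: DMSO intact, DMSO extracted, nocodazole intact and nocodazole extracted. These will show where the protein starts and what retains it afterwards.

For the blots, I'll titrate around 6 µM for an hour, load matching cell equivalents and probe a histone. Reduced tubulin and EML4 will tell me that the treatment worked. Dynein is unsuitable for checking either loading or microtubule loss.

I'll write yes beside any protein that falls with tubulin and visibly follows microtubules. The others stay on the list until I've examined all four coverslips.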